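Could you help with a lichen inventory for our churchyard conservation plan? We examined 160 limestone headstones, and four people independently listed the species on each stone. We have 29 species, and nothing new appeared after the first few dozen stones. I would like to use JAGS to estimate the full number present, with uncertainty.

Fit an occupancy model augmented with all-zero species, summing inclusion indicators for richness under a Beta(0.001, 1) inclusion prior. First average [1 − ψ(1 − (1 − p)^4)]^160 over pilot distributions of occupancy ψ and detection p. This missed fraction is probably tiny, which is exactly when indicators mix slowest and richness R-hat can exceed 1.5 or become infinite. Running longer may fail. Vary the starting indicators, inspect each richness trace, judge hyperparameters separately, and disclose persistent sticking. A patchier inventory would usually mix better but give wide, often inflated totals.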